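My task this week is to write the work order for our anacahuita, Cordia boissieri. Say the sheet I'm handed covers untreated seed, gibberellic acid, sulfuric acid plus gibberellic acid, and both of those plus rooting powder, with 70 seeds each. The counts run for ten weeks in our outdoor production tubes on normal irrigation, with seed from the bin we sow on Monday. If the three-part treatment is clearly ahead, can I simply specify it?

A pretreatment ranking describes the setting and the seed that produced it. Trouble can arise when a winner from closed dishes is carried over to watered outdoor soil, where the order may reverse. My sheet already comes from our production tubes, our irrigation and Monday's seed, and it includes the full combination. It therefore measures exactly what I need to choose by, and I can take the leader at face value. I'll specify acid, then gibberellic acid, then powder, at the doses on the sheet, and release the order.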